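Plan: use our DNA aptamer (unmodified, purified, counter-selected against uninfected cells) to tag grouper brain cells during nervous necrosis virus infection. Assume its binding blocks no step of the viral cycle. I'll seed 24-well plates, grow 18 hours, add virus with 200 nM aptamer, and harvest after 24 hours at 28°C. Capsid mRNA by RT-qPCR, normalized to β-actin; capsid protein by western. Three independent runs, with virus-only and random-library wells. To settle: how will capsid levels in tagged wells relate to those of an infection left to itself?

I'll start with how much DNA the cells see. Assuming 0.5 mL per well, 200 nM is 100 pmol, or about 6 × 10¹³ molecules. Against roughly 200,000 cells, that is some 300 million per cell, far more than any plausible number of surface sites. Binding won't deplete the aptamer, and since it blocks no viral step, even full occupancy leaves the cycle running.

Could the DNA itself provoke an antiviral response? For a typical aptamer length, I get roughly 3 to 5 µg/mL. Fish cells can sense CpG DNA, and stabilized, optimized oligos can stimulate at such doses. An ordinary phosphodiester strand without transfection reagent is a much weaker stimulus. It also arrives together with the virus, which enters within about an hour, whereas an interferon response takes several hours to build. I doubt that it would move capsid levels measurably, and the random-library wells would reveal a general DNA effect.

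What runs out is probably the aptamer, since serum and cellular nucleases can degrade unmodified DNA over hours, against a 24-hour incubation. Complete digestion would release roughly 10 to 15 µM nucleotides, only a few micromolar of each. That is far below the millimolar thymidine used to arrest cells, and this virus copies RNA anyway. Degradation could weaken the tag, but it shouldn't alter viral output or β-actin.

I also wonder about carryover into the RT-qPCR. Removing the medium and extracting RNA discards most of the aptamer, and the remainder would need substantial complementarity to the primers or target to interfere. The western is independent of that in any case.

I therefore expect tagged wells to show essentially the same normalized capsid mRNA and capsid protein as virus-only and random-library wells, with ratios near one, within ordinary run-to-run variation.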